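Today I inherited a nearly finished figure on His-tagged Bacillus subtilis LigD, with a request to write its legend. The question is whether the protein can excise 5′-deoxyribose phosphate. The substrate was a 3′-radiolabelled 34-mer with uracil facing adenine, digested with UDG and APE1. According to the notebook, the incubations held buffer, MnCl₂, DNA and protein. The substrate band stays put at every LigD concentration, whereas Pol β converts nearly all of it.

A legend saying that LigD lacks dRP lyase activity would probably record a false negative. There was no nucleotide in these tubes, so the single-nucleotide gap stayed open. LigD releases dRP detectably only after that position is filled, and manganese alone cannot fill it. Pol β needs no such preparation, so its lane merely tells me that the dRP was there to remove.

I will redo the experiment before writing. Adenine is the templating base, which calls for 10 µM dTTP or 10 µM UTP, each beside a nucleotide-free reaction. All will have 0.6 mM MnCl₂, no excess EDTA, about 1 nM DNA and 60 nM LigD. After half an hour at 30°C, I will chill them, add fresh NaBH₄ to 100 mM and run 20% urea-PAGE. The ribonucleotide favours sealing, so my product total must include ligated and adenylated strands, corrected against enzyme-free lanes.

The structural reason for the requirement is only inferred. I can check the requirement itself with a pre-filled nick bearing a dangling dRP, which should react without any nucleotide.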